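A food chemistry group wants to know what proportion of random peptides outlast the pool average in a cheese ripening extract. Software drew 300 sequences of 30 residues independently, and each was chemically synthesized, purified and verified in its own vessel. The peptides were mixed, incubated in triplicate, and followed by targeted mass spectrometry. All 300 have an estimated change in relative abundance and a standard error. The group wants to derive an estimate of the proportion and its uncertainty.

Count each peptide once, because each came from its own independent draw. That choice of unit determines the rest of the calculation.

Let Y equal 1 when a peptide's relative abundance rises significantly and 0 otherwise. If the chance of a hit under these conditions is q, then Y has mean q and variance q(1 − q). For n independent peptides, variances add, so the hit count k has variance nq(1 − q). The estimate h = k/n therefore has an estimated standard error of √[h(1 − h)/n].

This argument fails when copying or library construction produces near-identical relatives, as can happen in pools propagated in cells. Relatives tend to share outcomes, adding covariance terms, and must be clustered so that families become the units. Here, the measured peptides were made separately from independent sequences, and nothing replicates. Chance near matches across 30 residues are also negligible.

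The group should thus report k/300 with an ordinary binomial interval, using the Wilson form if hits are few. A hit indicates persistence relative to this particular mixture.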